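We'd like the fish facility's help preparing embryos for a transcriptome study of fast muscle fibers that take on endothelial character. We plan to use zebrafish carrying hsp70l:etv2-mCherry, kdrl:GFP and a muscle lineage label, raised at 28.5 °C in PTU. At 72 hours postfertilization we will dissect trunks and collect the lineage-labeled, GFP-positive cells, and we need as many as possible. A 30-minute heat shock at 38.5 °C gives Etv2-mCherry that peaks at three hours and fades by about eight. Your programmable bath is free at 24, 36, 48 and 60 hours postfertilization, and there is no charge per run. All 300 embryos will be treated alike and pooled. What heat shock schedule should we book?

A pulse at 24 hours gives Etv2 that is largely gone by 32, leaving forty hours before dissection. With the bath free, it is tempting to top it up three times. Whether that helps depends on whether the fibers need continued Etv2 and whether older fibers can still respond.

Etv2 normally acts briefly. It switches on other endothelial transcription factors, which maintain the program after it disappears. Fading mCherry therefore need not mean that conversion is fading, and GFP is stable enough to help keep responding cells visible. Meanwhile, fast fibers are newly differentiated at 24 hours and become more firmly committed as they mature. I would expect the first slot to recruit most of the responsive fibers, with sharply diminishing returns afterward.

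Later pulses also have effects beyond the muscle. The hsp70l promoter drives Etv2 throughout the embryo, so each run risks further disturbing the vessels and circulation, causing edema and costing you usable trunks. Heat itself induces chaperones and interrupts ordinary protein synthesis. One mild shock should be well tolerated and long past by collection, whereas a pulse at 60 hours could leave both stress transcripts and direct Etv2 targets in your profile. Any extra green cells might merely have switched on the reporter.

PTU can affect thyroid function and development as well as pigment, but it gives no clear reason to favor another schedule. Ordinary endothelium will also be green, but your muscle lineage label is there to exclude it. Residual mCherry could confuse a red lineage label, though it should be negligible two days after a single pulse.

Book one 30-minute shock at 38.5 °C at 24 hours for all 300 embryos, then keep them at 28.5 °C until collection. Stage them by morphology beforehand, since responsiveness should follow developmental age more closely than the clock. I am confident that the earliest slot is the most valuable, and moderately confident that repeats would add too few converted fibers to repay their harm.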